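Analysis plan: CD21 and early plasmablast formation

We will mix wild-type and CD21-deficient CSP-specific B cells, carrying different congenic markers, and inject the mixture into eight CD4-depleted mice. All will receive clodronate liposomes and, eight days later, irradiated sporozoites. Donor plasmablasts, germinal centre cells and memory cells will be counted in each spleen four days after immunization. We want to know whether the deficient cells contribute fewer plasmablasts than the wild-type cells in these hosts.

The endpoint will be the ratio of raw donor counts within each spleen.

Clodronate on this schedule can substantially reduce the whole splenic B cell compartment, with only plasmablasts among donor subsets declining by more. That matters when treated mice are compared with untreated mice to judge priming. Because laboratories report differing outcomes, such comparisons call for checking one's own B cell totals and scaling to them if they are lower.

Here, both populations occupy the same spleen. Dividing each by its B cell total, T, gives (deficient ÷ T) ÷ (wild-type ÷ T), which is simply deficient ÷ wild-type. The total cancels, however small it is and whatever made it so.

1. We will measure the ratio of deficient to wild-type cells in the injected mixture, so that unequal input isn't mistaken for a biological difference.
2. At harvest, we will separate the donors by congenic marker in one stained sample and apply identical subset gates. Both will therefore share the same processing and acquisition volume.
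3. For each mouse, we will divide deficient plasmablasts by wild-type plasmablasts, then divide by the input ratio. For illustration, counts of 300 and 1,200 from an equal mixture would give 0.25.
4. We will repeat that calculation for germinal centre and memory cells as secondary outcomes, and list the event counts behind every ratio.
5. We will take the base-two logarithm of each corrected ratio, so that a doubling and a halving carry equal weight. Each mouse will contribute one value per subset.
6. We will calculate the mean and its 95% confidence interval across the eight mice, then convert both back to ratios.

We will conclude that deficient cells contribute fewer plasmablasts in these hosts if that interval lies wholly below one, with no adjustment for total B cells.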